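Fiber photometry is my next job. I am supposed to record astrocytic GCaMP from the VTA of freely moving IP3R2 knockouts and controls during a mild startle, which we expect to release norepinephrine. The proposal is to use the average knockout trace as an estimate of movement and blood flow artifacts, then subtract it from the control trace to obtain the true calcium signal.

That subtraction only works if the knockout trace contains no calcium response. In young adult VTA slices, bath norepinephrine can drive most knockout somata to a lasting elevation about a third the size of wild-type oscillations. Natural release measured through a fiber may behave differently, but I have good reason to check before subtracting what could be real signal.

First I need a convincing response in my controls, particularly as wild-type slice results conflict between labs. Without one, a flat knockout recording tells me nothing. I can test VTA slices directly, with hippocampus as the positive control if they fail.

I will record both genotypes identically and assess artifacts with a calcium-insensitive reference channel. For each trial I will use (F − F0)/F0, anchoring F0 before the startle, because a moving baseline could flatten a slow rise. Then I will compare height, area and time course, remembering that the fiber pools cells and can blur their oscillations.

I will analyze the knockouts as an experimental group and drop the subtraction.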